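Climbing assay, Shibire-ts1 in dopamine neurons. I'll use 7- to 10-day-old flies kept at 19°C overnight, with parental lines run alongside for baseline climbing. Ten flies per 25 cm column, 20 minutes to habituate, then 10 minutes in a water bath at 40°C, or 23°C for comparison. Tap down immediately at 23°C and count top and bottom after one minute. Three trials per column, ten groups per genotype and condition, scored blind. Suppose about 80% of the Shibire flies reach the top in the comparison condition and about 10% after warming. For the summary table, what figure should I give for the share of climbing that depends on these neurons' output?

Let's write down the tempting calculation: (80 − 10)/80 gives about 88%. That assigns the whole drop to blocked dopamine neuron output, so we need to ask what else differs between the two conditions.

The warmed flies have spent ten minutes in a 40°C bath. Shibire-ts1 needs only about 30 to 32°C, which normal flies tolerate briefly, whereas 40°C is in the range that causes heat knockdown. Even allowing for the column's warming lag, we should expect flies without Shibire to climb badly straight afterwards. If they fell to around 10% too, heat would explain our entire result, and that is quite plausible.

Does this error cancel? The 23°C flies never experience it, and parental baseline climbing doesn't measure it. Warmed parental lines would reveal it, but if they were also near the floor, we would have little climbing left from which to estimate a neuronal contribution. Testing at 23°C adds another mismatch, because the Shibire block can start reversing within minutes while heat impairment lingers. Later trials could therefore mostly measure recovery from heat.

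So we shouldn't enter 88%. We can report a fall from 80% to 10% after 40°C exposure, with the neuronal share marked as not determined. It is probably much smaller than 88%. To measure it, we should warm to about 31 to 32°C and test at that temperature, treating both parental lines identically and confirming that they still climb well. We then calculate the warm-to-cool climbing ratio for each genotype, and report one minus the Shibire ratio divided by the parental ratio.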